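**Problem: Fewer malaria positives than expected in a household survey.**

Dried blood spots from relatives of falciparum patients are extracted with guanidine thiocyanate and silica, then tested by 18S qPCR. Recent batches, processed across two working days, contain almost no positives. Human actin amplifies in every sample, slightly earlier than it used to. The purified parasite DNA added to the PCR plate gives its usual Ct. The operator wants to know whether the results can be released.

**Likely cause:** Check whether the spots stayed in buffer at 65 °C overnight. This can reduce low-density parasite DNA recovery by thirtyfold or more while increasing human DNA recovery. Actin therefore cannot validate these negatives, and purified control DNA tests only the PCR.

**Remedy:**

1. Hold the results and take fresh spots.
2. Confirm that the buffer contains 3 M guanidine thiocyanate and 16.7% isopropanol at pH 6.0–6.5. Errors in alcohol or pH can also escape the actin check.
3. Lyse with shaking at 65 °C for one hour, or two for long kelch13 products.
4. Bind, wash and elute promptly. If work must pause, stop while the spots are still dry.
5. Take a blank and a spot at roughly 2,000 parasites/mL through the entire extraction. Release negatives only when this positive performs normally.

**Confirmation:** The effect is unexplained and has little field validation. Run both schedules on three or more weak spots each, with duplicate wells. With efficient amplification, the fraction recovered is approximately 2^(short-lysis Ct − overnight Ct), calculated from 18S.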